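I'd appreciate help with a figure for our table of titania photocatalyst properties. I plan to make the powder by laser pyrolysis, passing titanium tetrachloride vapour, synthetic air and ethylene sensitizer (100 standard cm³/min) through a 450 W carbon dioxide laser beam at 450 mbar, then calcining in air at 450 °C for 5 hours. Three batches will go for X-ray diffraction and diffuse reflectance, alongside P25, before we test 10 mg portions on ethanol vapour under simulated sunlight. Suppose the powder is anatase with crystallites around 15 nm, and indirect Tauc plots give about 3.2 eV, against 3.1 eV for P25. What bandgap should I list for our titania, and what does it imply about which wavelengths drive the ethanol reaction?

Diffuse reflectance responds to anything in the powder that absorbs, so it is worth asking whether carbon from the ethylene could be shaping your result. Soot would darken the powder across the visible range, while optically significant lattice carbon would usually add a visible tail or lower the apparent edge. Diffraction would reveal neither reliably.

However, your flame contains air, and five hours in air at 450 °C should burn off most residual carbon. To change the listed gap, what remains would have to shift the edge by roughly 0.1 eV, yet you see just what undoped anatase should give. Crystallites of 15 nm are too large for appreciable quantum confinement, so there is little chance of a blue shift hiding a doping effect. P25's slightly lower value also fits its rutile content. A white powder with a flat visible baseline in your existing spectra would leave little room for concern.

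I would list about 3.2 eV, described as the indirect optical gap of anatase from Tauc analysis. That corresponds to an edge near 390 nm, so the ethanol reaction should be driven essentially by ultraviolet light below that wavelength, roughly 4–5% of sunlight's power, with little visible contribution.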